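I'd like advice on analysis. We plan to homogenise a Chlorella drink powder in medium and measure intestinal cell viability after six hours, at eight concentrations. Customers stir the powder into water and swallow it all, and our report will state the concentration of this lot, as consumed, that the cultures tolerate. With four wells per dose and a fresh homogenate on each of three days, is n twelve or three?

Before counting replicates, I looked at your reliance on a single lot. Repeats within a lot share all its incidental ingredients, so they can lend false confidence to a claim about the named one. In dried algae, soluble material, possibly salts from cultivation, can cause damage that gets blamed on the algal cells.

That error requires the extra material to lie outside what you mean to describe. Your customers swallow it, and your claim covers only this lot, so it belongs in the sample. Homogenising the whole powder is right.

Your n is three. Average the four wells, normalise to that day's untreated control, and estimate a tolerated concentration for each day. Report their geometric mean and range as % w/v of whole product, with the lot number.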